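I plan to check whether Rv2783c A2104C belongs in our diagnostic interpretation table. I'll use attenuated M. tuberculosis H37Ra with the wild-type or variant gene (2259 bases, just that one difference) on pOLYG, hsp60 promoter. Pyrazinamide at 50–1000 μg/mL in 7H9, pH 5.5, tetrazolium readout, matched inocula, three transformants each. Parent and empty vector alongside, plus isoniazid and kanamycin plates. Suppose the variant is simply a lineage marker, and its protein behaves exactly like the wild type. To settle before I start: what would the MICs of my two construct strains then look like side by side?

Both strains keep their chromosomal Rv2783c and gain extra copies of a protein that, by assumption, behaves identically. Any effect of that extra protein on pyrazinamide susceptibility is shared, and would appear as both constructs shifting together relative to the parent and empty vector.

Could unequal expression separate them and mimic an effect of the mutation? One construct would have to make consistently more protein, by enough to move the MIC. They have the same host, backbone, hsp60 promoter and translation start. The only difference lies at base 2104 of 2259, far from where transcription and translation begin, and is unlikely to alter output appreciably. An individual clone might have an odd copy number or a rearranged plasmid, but that would stand out among three transformants and would not track with the allele. Expression gives me no real reason to expect a gap.

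Pyrazinamide endpoints are sensitive to pH and inoculum, but both are matched. What remains is ordinary scatter of about one twofold dilution, in no consistent direction. Isoniazid and kanamycin results should match between the constructs too.

Side by side, the wild-type and variant strains will have the same pyrazinamide MIC, within about one dilution and with overlapping values across transformants, giving no support for listing A2104C as a resistance marker.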